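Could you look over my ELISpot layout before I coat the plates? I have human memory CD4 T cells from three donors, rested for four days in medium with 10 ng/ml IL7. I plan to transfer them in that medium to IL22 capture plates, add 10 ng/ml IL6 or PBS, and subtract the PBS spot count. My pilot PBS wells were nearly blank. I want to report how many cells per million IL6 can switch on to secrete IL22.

Add a matching set of wells without IL7. It can induce almost no IL22 itself yet amplify the response to IL6, so blank PBS wells cannot clear it. Any spots requiring both cytokines would survive your subtraction and be credited to IL6.

Wash the cells thoroughly and make all dilutions in IL7-free medium. Plate equal live numbers with 0, 1, 10 or 50 ng/ml IL6, each with and without 10 ng/ml IL7. Give both sets a positive control, such as anti-CD3/CD28. Because developing an ELISpot removes the cells, run a companion plate for endpoint viable counts.

For each donor and dose, subtract the matching PBS count within each set. The IL7-free difference answers your question, and any reproducible excess in the IL7 set is the interaction. Recalculate per viable cell, since dying cells also give fewer spots. If withdrawal damages survival or the positive control response, shorten the incubation.

This synergy is known from one mouse lymphoma line, so your plates will show whether it extends to these donors.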